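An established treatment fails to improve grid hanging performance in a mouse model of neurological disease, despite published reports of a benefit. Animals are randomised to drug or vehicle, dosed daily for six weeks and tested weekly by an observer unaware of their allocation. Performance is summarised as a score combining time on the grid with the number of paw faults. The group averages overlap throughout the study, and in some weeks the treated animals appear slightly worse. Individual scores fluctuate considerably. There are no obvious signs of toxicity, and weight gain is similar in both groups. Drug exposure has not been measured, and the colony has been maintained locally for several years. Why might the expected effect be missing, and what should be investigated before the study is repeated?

My first suspect is the composite score. Mice that improve may move more and hang longer, accumulating more faults and cancelling out their gain. The occasional worse weeks are probably noise.

I would investigate in this order:

- Reanalyse hang time and faults separately, expressing faults per step if videos exist. Use a repeated-measures model that includes baseline, sex and weight, and check for animals reaching the cutoff. If the model is ataxic but still strong, score pauses and keep hanging by the forepaws alone out of the fault count. Releasing the hindpaws can reflect better function in such mice, though check this against beam walking.
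- Confirm that there is a deficit to rescue by comparing untreated mutants with wild-type littermates. If it has weakened, check genotype, background and any copy number or repeat length, and consider refreshing the colony.
- Measure exposure, since normal weight and no toxicity say little about it. Sample plasma and target tissue near the expected peak and at trough in three or four mice per time point. If levels are low, check formulation, stability, dose and route.
- Compare your protocol with the published ones, particularly age at first dose, because treatment may start too late.
- Reduce variability with prior familiarisation, three rested trials and a fixed testing time, then size the repeat using your own variance.

Do the reanalysis first, then a small pilot covering phenotype and exposure, with grip strength or beam walking as a second measure. If a well-powered repeat still fails, the published benefit may not extend to your conditions.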